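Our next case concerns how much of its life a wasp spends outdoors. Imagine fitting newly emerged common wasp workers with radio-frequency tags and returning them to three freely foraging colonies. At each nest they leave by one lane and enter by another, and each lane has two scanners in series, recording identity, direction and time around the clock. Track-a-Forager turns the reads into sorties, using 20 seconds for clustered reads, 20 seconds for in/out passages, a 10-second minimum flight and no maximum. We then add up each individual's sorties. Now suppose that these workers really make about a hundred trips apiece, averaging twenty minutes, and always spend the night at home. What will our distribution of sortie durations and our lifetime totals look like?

Each worker really spends about 100 × 20 minutes outdoors, or 33 hours. To reach the final sum, each trip must produce an exit read and a return read, survive filtering and be paired correctly.

At the scanners, a tag can pass unread. Separate lanes and paired scanners make direction clear and provide redundant evidence of each passage, so losses should be limited. An isolated missing passage leaves an unmatched exit or return, which ordinarily drops that trip. Losing a few percent of passages would therefore lower totals by several percent.

At filtering, the 20-second settings consolidate reads around the entrance, and the 10-second minimum removes momentary excursions. These intervals are tiny beside a twenty-minute trip, so little outdoor time is left behind.

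At pairing, the absence of a maximum allows a merged record to include time at home, even a whole night. However, an apparently valid merger requires both a return and the following exit to disappear, in different lanes. As a rough illustration, independent losses of 5% per passage would merge 0.25% of the gaps between trips. For a worker foraging across ten nights of ten hours each, that adds an average of only about 15 minutes of false overnight absence to 33 hours. Substantial inflation would require much poorer detection or shared outages, and nothing given suggests either.

The distribution should therefore have a mean near twenty minutes, probably with the usual right skew of trip durations and no substantial overnight peak. Lifetime totals should average about 2,000 minutes, or 33 hours, perhaps slightly less because of dropped trips. Any rare overnight record can be checked against the raw reads.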